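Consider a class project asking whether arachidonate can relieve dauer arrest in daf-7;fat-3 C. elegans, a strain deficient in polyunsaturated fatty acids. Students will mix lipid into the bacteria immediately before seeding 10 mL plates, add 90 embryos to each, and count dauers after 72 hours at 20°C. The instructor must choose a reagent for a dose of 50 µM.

Dauer counts in this assay depend on the form of lipid supplied. At 50 µM, methyl arachidonate reduces arrest, while free arachidonic acid produces no detectable rescue. The ester may pass through the worm's membranes more easily. A class using only the acid would risk dismissing a lipid that can relieve the defect. Choose methyl arachidonate, and blend 5 µL of a 100 mM ethanol stock into each plate's bacteria, giving 50 µM over the agar volume. Judge rescue against plates given 5 µL of ethanol alone.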